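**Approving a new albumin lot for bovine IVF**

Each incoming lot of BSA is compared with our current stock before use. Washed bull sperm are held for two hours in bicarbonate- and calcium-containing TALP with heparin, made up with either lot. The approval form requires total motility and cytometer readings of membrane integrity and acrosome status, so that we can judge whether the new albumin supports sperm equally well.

Always stain, fix and disperse these samples, in that order. Capacitating conditions make motile sperm cling together, and gating or filtering removes them. Live staining can therefore lower apparent integrity by 20–30 points and raise total acrosome reaction, making a good lot look poor. Keep incubations dark and at room temperature.

1. Score total motility separately to provide an independent benchmark.
2. Dilute roughly 1:20 into 1 mL of Dulbecco's PBS containing calcium and magnesium (one million sperm/mL). This also reduces protein that competes for dye.
3. Give 1 µL of fixable red amine-reactive dye 30 minutes to bind. It records membrane status before dispersal destroys it.
4. Preserve that record with 145 µL of 16% paraformaldehyde (2% final). Refrigerate no longer than six hours, as a day in this mixture falsely raises acrosome reaction.
5. Remove fixative by pelleting and resuspending in 1 mL of wash buffer (PBS without calcium or magnesium, plus 2 mg/mL BSA). Samples now keep refrigerated for up to 48 hours. Pellet again.
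6. Treat with 200 µL of 1% Triton X-100 for 10 minutes. This is ten times the permeabilizing strength, to loosen aggregates.
7. Add 800 µL of wash buffer, pellet, and take up in 133 µL of Accumax to continue dispersal.
8. Label acrosomes for 10 minutes with 10 µL of FITC-PSA, titrated around 37.5 µg/mL final. Permeabilized cells are bright if acrosome-intact and dim if reacted.
9. Top up with 200 µL of Accumax and run. Enter membrane-intact (red-dim), total reacted and live reacted percentages beside motility, since live cells need not be moving.
10. Confirm that integrity approaches or exceeds motility. Inspect microscopically if it falls much over four points short.
11. Compare gated fractions, since higher values in less motile tubes suggest bias. A high fraction alone proves little, because each clump registers once.

The procedure rests on limited stallion work, so verify it for bulls with steps 10 and 11 before rejecting any lot.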